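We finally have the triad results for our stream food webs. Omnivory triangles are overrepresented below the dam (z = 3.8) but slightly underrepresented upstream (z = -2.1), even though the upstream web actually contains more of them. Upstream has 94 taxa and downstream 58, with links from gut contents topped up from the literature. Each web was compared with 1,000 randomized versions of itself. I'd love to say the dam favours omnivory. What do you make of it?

You can say that omnivory is enriched relative to the null downstream, but not yet that the dam favours it. The counts are no contradiction, because each z-score compares a web with its own randomizations, and a larger web can hold more triangles while still having fewer than expected. Size also affects the magnitude of z, though that scaling alone wouldn't reverse its sign.

My first worry is how the webs were built. Literature links describe what a taxon could eat, and can close triangles that never occur locally. Compare the share of borrowed links at each site, then rerun with gut links only, rarefied to equal numbers of guts. Match the taxonomic resolution too, since lumping chironomids or pooling fish size classes can create apparent omnivory.

Next, see which taxa sit in the downstream triangles, and drop each in turn, rerandomizing every time. One or two may carry the result, and that could be your mechanism. Net-spinning caddisflies, for example, often thrive below dams and eat both reservoir algae and the zooplankton that graze them.

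Then check the null. It should preserve each taxon's numbers of prey and predators, and I'd also try one that forbids impossible links, such as mayflies eating trout. Confirm that z holds across four seeds, since link swapping can leave the random webs too alike. If your program scores the triangles' share of all connected triads, test their count too, as the two can disagree. Report observed over expected counts alongside z, and subsample the upstream web to 58 taxa a few hundred times, keeping trophic group proportions, as a rough check on whether species loss alone gives the downstream pattern.

If the contrast survives, I'd write, "Omnivory motifs were overrepresented below the dam and weakly underrepresented above it, consistent with a shift in trophic structure." With one web on each side, the dam is confounded with everything else that changes downstream. A causal claim needs more dams and undammed comparisons, or pre-dam data. Meanwhile, diet proportions or stable isotopes would show whether the key consumers really feed substantially at several levels.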